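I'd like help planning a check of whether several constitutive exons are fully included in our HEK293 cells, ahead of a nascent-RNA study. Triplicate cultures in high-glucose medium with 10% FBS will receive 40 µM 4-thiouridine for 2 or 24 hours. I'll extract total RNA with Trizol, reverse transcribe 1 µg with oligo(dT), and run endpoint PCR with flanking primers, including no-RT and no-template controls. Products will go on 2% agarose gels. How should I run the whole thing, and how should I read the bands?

I first wonder whether 4sU could itself cause skipping, since splice-site recognition relies on uridine-rich sequences. At 40 µM, though, I'd expect it to replace at most a few percent of uridines, roughly, leaving most individual sites untouched. Visible skipping of strong constitutive exons would probably need much heavier substitution, so I consider it unlikely. An unlabelled culture gives a convenient baseline.

I also note that total RNA at two hours mostly predates labelling, so the 24-hour sample is the better test of labelled transcripts. Decay of frameshifted products could hide some skipping, which limits my claim to steady-state mRNA.

I'd go ahead, harvesting subconfluent cultures together and protecting labelled cells and RNA from strong light. I'd treat with DNase, reverse transcribe, and run about 25–30 cycles with primers in the neighbouring exons, calculating both product sizes beforehand and aiming for roughly 150–500 bp. With blank controls, I expect one inclusion-sized band at both times, meaning essentially full inclusion within a detection limit of roughly a few percent. A band shorter by exactly the exon's length suggests skipping, which I'd confirm by sequencing, remembering that PCR favours shorter products.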